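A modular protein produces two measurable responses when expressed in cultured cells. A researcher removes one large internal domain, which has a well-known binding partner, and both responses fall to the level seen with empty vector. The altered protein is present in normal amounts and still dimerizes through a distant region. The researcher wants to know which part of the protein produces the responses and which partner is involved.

**What can be concluded now?**

Only the mutant's inactivity is established. A large deletion can silence an element that remains intact beside it, and normal abundance and dimerization do not exclude this. Naming a domain or partner would be premature.

**Which experiments would locate the activity?**

Scan the deleted interval and both flanks with gapless deletions of 10 to 25 residues. Find the smallest active fragment by truncating the same isoform from both ends. Compare constructs within an experiment using (mutant − empty vector)/(wild type − empty vector). An inactivating deletion inside the domain supports the original idea. If only a flanking deletion inactivates, and a fragment with that flank works without the domain, assign the activity to the flank.

**Suppose a short deletion between domains eliminates both responses. Is it a binding site?**

It need not be, because shortening a linker can be enough. Substitute scrambled or unrelated stretches of the original length and measure each response separately. A response that survives probably needs spacing, while one that fails probably needs the sequence. Consider partners only after this test.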